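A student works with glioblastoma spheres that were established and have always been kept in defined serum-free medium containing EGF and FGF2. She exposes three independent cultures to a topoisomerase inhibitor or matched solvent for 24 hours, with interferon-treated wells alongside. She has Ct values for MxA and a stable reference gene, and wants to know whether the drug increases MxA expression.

**1. Most people would first compare the drug wells with the solvent wells. When would that mislead?**

It misleads when the medium already stimulates the pathway. Human platelet lysate can do this in glioblastoma cells, raising the baseline and shrinking apparent induction. The evidence is limited, so cells grown in lysate should be checked against cells adapted to fetal bovine serum.

**2. Does this student need that extra comparison?**

She does not. Her spheres have spent their whole time in culture in a defined medium without platelet lysate, so there is no lysate effect to remove. Moving them into serum would cost time and could make them differentiate. Her solvent wells are the appropriate control.

**3. How should she analyse the data?**

She should subtract the reference Ct from the MxA Ct to obtain each ΔCt. Within each culture, drug ΔCt minus solvent ΔCt gives ΔΔCt. She then averages the three values and reports 2^(−ΔΔCt) with a confidence interval, after confirming that the interferon wells show the expected rise in MxA.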